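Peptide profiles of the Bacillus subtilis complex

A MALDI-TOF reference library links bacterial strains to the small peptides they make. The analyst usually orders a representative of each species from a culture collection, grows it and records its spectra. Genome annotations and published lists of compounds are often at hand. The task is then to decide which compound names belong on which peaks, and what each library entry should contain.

Assign compounds from chemical evidence for the individual strain, with a verified producer measured in the same run. Species lists and genomes promise too much, because type and laboratory strains sometimes lack their signature lipopeptide while retaining its gene cluster. The producer shows whether the procedure could have detected it.

Include additional isolates, and sample LB, tryptic soy and glucose–glutamate cultures over about 8–72 hours. Prepare surface extracts in 50% acetonitrile with 0.1% trifluoroacetic acid, keeping supernatants apart. The distinction matters because pumilacidins are chiefly cell-associated, so a negative supernatant cannot establish their absence. Supernatants commonly yield bacillibactin, which has no value as a species marker.

Accept assignments after examining blanks, adducts and fragments. Enter a product as undetected under the stated conditions only when it is missing from every preparation, the producer is positive and protein fingerprinting confirms identity.

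How often reference strains fall short is unknown, since few have been examined. The B. velezensis and B. atrophaeus type strains make all three major lipopeptide families, so test each case.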